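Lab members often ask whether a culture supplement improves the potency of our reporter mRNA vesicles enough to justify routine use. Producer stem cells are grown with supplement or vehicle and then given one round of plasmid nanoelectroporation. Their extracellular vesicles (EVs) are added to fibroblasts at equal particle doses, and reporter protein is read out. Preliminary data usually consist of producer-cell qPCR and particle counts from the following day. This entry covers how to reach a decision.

Most people would first let the cells recover overnight, feed them and compare EVs from the fresh medium. By then, most loading may be over. EV mRNA can reach its maximum together with cellular mRNA at around 8 hours, before the release maximum at around 12, and then fall steeply. A late harvest can make both arms look weak and conceal a real benefit.

1. Start collecting immediately after the pulse, exchanging the medium every 4 hours for 32 hours in both arms. This step matters most, because discarded early cargo cannot be recovered.
2. Carry unpulsed and buffer-pulsed cultures alongside. Poration raises particle output even without plasmid, so extra particles do not demonstrate extra cargo.
3. Recover small EVs on size-exclusion columns, since they hold most of the intact message. Digest the RNA preparation with DNase and include controls without reverse transcriptase, so that early RNA can be distinguished from plasmid.
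4. Record particles, N, and transcript copies, M, for every fraction, calibrating against synthetic mRNA. Plot M, N and M/N, because cellular expression can stay high long after loading has dropped.
5. Tabulate ΣM and ΣM/ΣN for each stopping time. Close the window where additional medium brings plenty of particles and little message. At a fixed particle dose, those late particles displace loaded ones and lower apparent potency.
6. Pool both arms over a common window that covers their productive intervals, so that a shift in timing is not mistaken for a gain. Hours 0–16 are a sensible first choice, and stopping at 8–12 hours may give richer material.
7. Confirm full-length transcript, then dose the fibroblasts. Adopt the supplement only if it improves protein output across independent preparations at an acceptable yield.
8. Repeat the time course whenever cells, cargo or pulse settings change. The hours given here have not been shown to hold widely.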